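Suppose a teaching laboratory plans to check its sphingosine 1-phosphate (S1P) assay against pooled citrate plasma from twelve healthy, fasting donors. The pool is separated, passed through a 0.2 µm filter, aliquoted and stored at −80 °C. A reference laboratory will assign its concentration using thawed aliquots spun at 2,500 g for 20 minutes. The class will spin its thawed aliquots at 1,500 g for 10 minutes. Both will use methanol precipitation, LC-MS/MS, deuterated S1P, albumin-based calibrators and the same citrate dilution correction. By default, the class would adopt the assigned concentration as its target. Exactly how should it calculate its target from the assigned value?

The assigned value transfers directly if both laboratories measure the same material on the same basis. Extraction, detection, internal standard, calibrator matrix and citrate correction are matched. Donor variation and any S1P released during blood collection are common to the whole pool. The remaining stated difference is the spin after thawing.

That difference could matter in ordinary plasma. Platelets and red cells contain abundant S1P, and a gentler spin could leave more of them in the sample to be extracted by methanol. Here, however, the pool passed through a 0.2 µm filter before it was aliquoted and frozen. Platelets are roughly 2 to 3 µm across and red cells are larger, so neither remains to be separated differently or to rupture on thawing. Any S1P lost on the filter was likewise lost before the two laboratories' samples diverged.

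The remaining S1P is carried mainly by HDL and albumin, neither of which sediments at 1,500 or 2,500 g. Vesicles small enough to pass the filter also stay essentially suspended under both conditions. Thawing may produce a little cryoprecipitate, but this consists mainly of fibrinogen and associated proteins and should carry a negligible share of the S1P. Both laboratories use thawed aliquots stored at −80 °C, so the assigned value already reflects freezing and thawing.

The different spins therefore pose a negligible risk of shifting the concentration. The class should adopt the assigned value unchanged as its target and compare its own citrate-corrected results directly with it.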